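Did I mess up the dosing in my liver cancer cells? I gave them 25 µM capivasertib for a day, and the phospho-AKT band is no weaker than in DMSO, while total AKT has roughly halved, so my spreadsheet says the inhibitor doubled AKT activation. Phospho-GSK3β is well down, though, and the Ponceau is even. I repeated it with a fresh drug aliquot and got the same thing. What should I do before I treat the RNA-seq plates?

Your dosing looks fine, and the lower phospho-GSK3β shows the drug is working. A day of high-dose capivasertib can lower total AKT in some lines, and that halving alone doubled your ratio. The drug also holds AKT in a phosphorylated but inhibited state, so the ratio doesn't measure activation. Phospho-AKT usually rises, but having less AKT can mask that.

Before the RNA-seq, I'd do one pilot:

1. Test 1, 3, 10 and 25 µM at 6 and 24 hours with matched DMSO, since 25 µM risks off-target effects.
2. Blot phospho-GSK3β or phospho-PRAS40 with their totals, and check viability.
3. Normalize phospho and total AKT separately to Ponceau. If you stripped the membrane, confirm the loss on an unstripped one, ideally with another antibody.

Use the lowest dose that clearly suppresses substrate phosphorylation, choosing 6 hours for more direct transcriptional effects, and harvest a parallel protein well. Pass the batch if substrate phosphorylation is down with even loading, whether or not total AKT falls.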